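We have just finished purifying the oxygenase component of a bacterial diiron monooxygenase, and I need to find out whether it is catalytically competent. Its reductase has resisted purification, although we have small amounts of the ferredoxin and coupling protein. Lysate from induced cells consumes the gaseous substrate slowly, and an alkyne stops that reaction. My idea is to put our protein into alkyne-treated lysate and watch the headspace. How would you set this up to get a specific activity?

Begin at about 0.1 mg of oxygenase per mg of lysate protein, and titrate around that dose. A slow reaction invites a generous addition, but 2.5 times this amount can already fail to restore activity. The excess probably captures scarce partners, especially coupling protein, so fewer complete complexes form and the total rate drops.

1. Assay the lysate for protein and use 3.3 mg in every 1 mL reaction.
2. Inactivate its oxygenase for 15 minutes at pH 7 with 5 mM NADH, 5 mM DTT and your alkyne. For isoprene monooxygenase, 1% propyne in the headspace is suitable. Replace the headspace afterward.
3. Add about 0.08, 0.17, 0.33 and 0.66 mg of oxygenase to separate vials.
4. Prepare four controls: buffer, inhibited lysate, mock-treated lysate, and mock-treated lysate with 0.66 mg of oxygenase. If the fourth is slower than the third, your preparation inhibits at that dose.
5. Introduce the substrate, equilibrate and start with NADH. The isoprene conditions, about 200 ppmv and 30 °C, are a reasonable first try. Read the headspace at 3-minute intervals for 15 minutes.
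6. Plot rate against dose. For points on the proportional rise, calculate (rescued rate − inhibited rate) / mg of oxygenase. Call this an apparent specific activity, because it also reflects partner supply.
7. If nothing is restored, reduce the dose or add your ferredoxin and coupling protein, each equimolar with the oxygenase. Keep relying on lysate for reductase, since a borrowed one may reduce ferredoxin without driving turnover.
8. If that also fails, check for two irons per αβγ unit and confirm that the small γ subunit is in the fractions you pooled.

The suggested ratio has thin support from a single enzyme, and the explanation is unproven, so trust your own curve. You may be able to use more oxygenase when you raise the partners with it.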